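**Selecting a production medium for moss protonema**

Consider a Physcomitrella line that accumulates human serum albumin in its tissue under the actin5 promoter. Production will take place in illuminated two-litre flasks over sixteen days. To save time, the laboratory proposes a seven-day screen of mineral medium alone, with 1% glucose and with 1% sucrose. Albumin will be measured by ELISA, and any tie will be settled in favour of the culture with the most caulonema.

A seven-day screen could select a medium that yields almost nothing on day 16. Sucrose cultures can keep pace with sugar-free ones for a week and then lose nearly all their product. Glucose can cut product per gram by roughly an order of magnitude in two weeks, without a useful gain in growth. The tie-break makes matters worse, because sugar induces caulonema. Auxin induces them too and improves yield, but the cell type itself does not predict production.

Build the screen around sugar-free medium and let it run for the full production period.

1. Start light-grown cultures at about 100 mg dry weight per litre in Knop medium containing microelements and 1 g/L MES (pH 5.5), without glucose or sucrose.
2. Test auxin directly by comparing 10 µM 1-naphthaleneacetic acid with an untreated control. A severalfold rise per gram is possible, and doses of 2–10 µM should behave much alike.
3. Vary the day of addition, for example days 3, 5 and 7. Early dosing can help considerably, though not in every mode of culture.
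4. Sample three or more replicate cultures per condition through day 16 for tissue albumin, biomass and nitrate. Any sugar treatment that is retained needs a sugar-free partner throughout.
5. Score each condition as total yield = albumin per gram of fresh weight × harvested fresh weight. Auxin may lower biomass, so content alone can exaggerate its advantage.
6. Set the harvest by the observed peak. Untreated flasks may keep improving into the third week, whereas batch reactors can peak soon after the first. Watch for browning and nitrate depletion, but do not count on nitrate feeding to preserve the product.

The sugar effect is unexplained, and its evidence is confined to one protein in one actin5 line. Concentrations below 1%, other promoters and secreted products each require a separate full-length comparison. The response to auxin may also vary with the promoter.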